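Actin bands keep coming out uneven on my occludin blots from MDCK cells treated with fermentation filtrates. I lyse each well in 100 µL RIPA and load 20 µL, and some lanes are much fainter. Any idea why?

Most likely you are loading unequal amounts of protein. Equal volumes only work when every well yields the same amount, and fermentation filtrates can slow growth or detach cells. Run a BCA assay on your remaining lysates and load 15 to 20 µg per lane, then stain the membrane with Ponceau S before blocking.

Those two checks separate the causes:

1. If protein is low mainly in treated wells, you are probably losing cells. Inspect the monolayers before lysis, neutralise the filtrates, and lower the dose, with uninoculated broth as a control. Occludin changes in a dying monolayer say little about junction regulation.

2. If protein varies randomly, suspect seeding or harvesting. MDCK cells cling tightly, so remove all the PBS, scrape in cold RIPA with protease inhibitors, and leave on ice for 20 to 30 minutes. Sonicate briefly, then spin at 14,000 × g for 10 minutes.

3. If equal loads give patchy Ponceau staining, the transfer is at fault. Roll out bubbles and replace flattened sponges.

4. If Ponceau is even but actin is not, suspect uneven antibody or substrate coverage, or a treatment effect on actin. Use enough solution to cover the membrane and normalise to total protein.

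Keep the pellets next time, because some junctional occludin can resist extraction. If much remains there, lyse directly in hot 1 to 2% SDS, adding reducing agent after the BCA assay.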